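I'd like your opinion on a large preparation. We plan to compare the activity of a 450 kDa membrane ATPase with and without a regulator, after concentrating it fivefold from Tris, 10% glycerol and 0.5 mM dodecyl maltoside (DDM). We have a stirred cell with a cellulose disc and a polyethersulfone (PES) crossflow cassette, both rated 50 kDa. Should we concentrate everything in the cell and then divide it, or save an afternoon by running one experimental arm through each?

Most people would worry about losing enzyme through the membrane, but yours is nine times the cutoff.

What concerns me is treating two filters as interchangeable because their labels agree. Additives that gather into clusters can pass one filter and build up behind another of equal rating. Samples that start in one buffer then finish in two.

In your second plan, any difference in DDM would coincide exactly with the presence of the regulator. If the ATPase responds to detergent, you could report regulation that isn't there, or miss some that is. My guess is that the cellulose would keep more, but that comes from spin concentrators, where the cause is unknown. For your equipment it is only a suspicion.

Take the first route, and add the regulator after dividing. Micelle mass against cutoff doesn't predict retention, which varies with the device and starting concentration. In spin units, dilute DDM passes 50 kDa PES despite its 70 kDa micelles, yet roughly triples over a fivefold concentration on 50 kDa cellulose or 30 kDa PES.

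To learn what your cell does, run buffer alone at the same pressure, stirring speed and fold concentration. Assay the feed, retentate and filtrate, and check that the amounts balance. Assay the real pool too, since protein carries bound DDM and fouling may increase retention.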